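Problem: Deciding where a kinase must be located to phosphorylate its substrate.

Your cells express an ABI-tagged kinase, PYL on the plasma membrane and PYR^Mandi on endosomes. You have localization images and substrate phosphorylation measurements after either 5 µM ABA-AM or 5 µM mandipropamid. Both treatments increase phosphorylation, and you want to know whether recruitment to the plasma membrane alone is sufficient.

Concluding that it is sufficient could credit the plasma membrane with endosomal signaling. At 5 µM, ABA-AM also weakly recruits ABI to PYR^Mandi, even with PYL competing. Mandipropamid does not detectably activate PYL, so that treatment remains interpretable.

Titrate ABA-AM downward, trying 200 nM, where unintended binding should be below about a tenth. Evidence for this dose is limited to COS-7 cells, so measure kinase colocalization with both anchors before and after addition. Then repeat the phosphorylation assay at a dose that recruits to the plasma membrane with negligible endosomal gain.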